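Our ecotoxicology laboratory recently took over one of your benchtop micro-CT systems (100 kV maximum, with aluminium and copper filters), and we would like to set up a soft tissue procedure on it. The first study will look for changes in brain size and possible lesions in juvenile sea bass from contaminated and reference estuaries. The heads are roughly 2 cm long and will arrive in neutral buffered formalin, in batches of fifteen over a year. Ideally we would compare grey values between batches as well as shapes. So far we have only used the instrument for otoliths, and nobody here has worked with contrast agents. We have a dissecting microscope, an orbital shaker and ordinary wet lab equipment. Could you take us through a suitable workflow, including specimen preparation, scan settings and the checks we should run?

Use buffered iodine, piloting on spare heads. Standardise fixation time (at least a week) and rinse overnight in PBS. Remove both lenses through small cuts at the corneal margin, since they absorb enough iodine to cause streaks that can distort brain grey values. Leave the eye cups in place and the skull closed. Shake each head gently in darkness in 50 mL of 1.25% iodine and 2.5% potassium iodide in neutral phosphate buffer, renewed every two days. Test scan at each change until central brain contrast plateaus, probably in four to ten days, then keep that duration.

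Immobilise heads in sealed, humid tubes. Start at 80 kV, 1 mm aluminium, 10 to 15 µm voxels and 1,500 projections over 360°, averaging three frames. Use copper if streaks persist.

For comparable grey values, lock reconstruction settings, refresh flat fields, and include air, water and an aluminium reference. Mix sites within batches, measure shrinkage, segment blind, adjust for body length, and confirm lesions histologically.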